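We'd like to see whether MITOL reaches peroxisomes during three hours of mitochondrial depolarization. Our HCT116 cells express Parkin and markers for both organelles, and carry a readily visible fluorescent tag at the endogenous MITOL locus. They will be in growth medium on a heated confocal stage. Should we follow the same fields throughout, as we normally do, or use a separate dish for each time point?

Mistargeting through overexpression is the customary objection, and your endogenous tag answers it.

You do have a long incubation before the last reading. When a prepared sample stays active that long, it can drift from the state it was supposed to preserve. In homogenates, much MITOL can leave mitochondria despite four transmembrane segments, probably through continued extraction by p97. Fractionation therefore calls for stepwise spins and NMS-873 at lysis, though that inhibitor's independent value is uncertain.

That artifact requires broken cells, however, and yours stay alive through the measurement. Any extraction by p97 belongs to the process you want to watch, and inhibiting it would block real relocation.

Follow the same fields as usual, since each cell then supplies its own baseline. Image before depolarization and at intervals afterwards, alongside a vehicle dish, and score MITOL on peroxisomes that lie clear of mitochondria.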